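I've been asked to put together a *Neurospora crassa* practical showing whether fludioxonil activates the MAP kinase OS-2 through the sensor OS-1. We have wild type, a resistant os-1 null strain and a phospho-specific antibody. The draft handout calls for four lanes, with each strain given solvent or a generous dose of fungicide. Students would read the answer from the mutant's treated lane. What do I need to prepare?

I need more lanes. High fungicide doses trigger this phosphorylation in *Neurospora* even without the sensor, so students could see a band and decide that OS-1 is irrelevant. Growth resistance doesn't guarantee a silent kinase.

*Aspergillus fumigatus* shows what dilution can uncover. In 18-hour mycelium treated for 15 minutes, the sensorless ΔnikA mutant partly induces the kinase's target genes at 10 µg/mL. At 0.1 and 1 µg/mL, only wild type induces them. I can't assume those concentrations carry over, so I'll find my own.

Both strains will get solvent, the handout's dose, a tenth of it and a hundredth of it. I'll sample several times in case the mutant is merely slow, and measure one OS-2 target transcript beside the blot. Each strain gets compared with its own solvent lane and with untreated wild type, since resting phosphorylation may differ.

If the mutant never responds while wild type does, the handout stands. If it matches wild type until both fade out, the response doesn't need OS-1. If it responds only at the top, I'll teach from a lower dose that still activates wild type.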